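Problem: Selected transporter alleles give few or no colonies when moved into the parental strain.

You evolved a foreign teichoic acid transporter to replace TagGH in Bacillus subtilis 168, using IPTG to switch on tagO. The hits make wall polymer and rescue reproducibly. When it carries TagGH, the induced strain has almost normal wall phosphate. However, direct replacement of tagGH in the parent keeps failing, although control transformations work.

Likely cause: The variants may be too weak to support growth with tagO under native control. Nearly normal wall phosphate shows what the pathway delivers through TagGH. It does not show how much transport a cell needs to survive, so even a small difference in output can accompany the loss of most hits.

Remedy: Stop forcing the direct replacement, which can select suppressors.

1. Leave tagO under its own promoter and add inducible tagGH at another site.
2. With inducer present, install each variant at the normal tagGH locus, retaining the promoter and ribosome-binding site.
3. Plate serial dilutions with and without inducer, alongside TagGH and the unmutated foreign transporter. Record colony size and divide uninduced counts by induced counts. A ratio near one with healthy colonies suggests transfer.
4. Delete the inducible copy from passing strains to rule out leakage, then confirm polymer production.

Test every allele and report the two backgrounds separately. Low polymer per cell mass, small colonies and misshapen cells are useful warnings, but no dependable conversion factor predicts how many will pass.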